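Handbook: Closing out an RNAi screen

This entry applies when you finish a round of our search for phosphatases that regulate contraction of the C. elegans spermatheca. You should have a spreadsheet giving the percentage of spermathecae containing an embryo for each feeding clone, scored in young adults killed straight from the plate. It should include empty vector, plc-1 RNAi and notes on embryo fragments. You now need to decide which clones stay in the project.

1. Film ovulation in immobilized worms before retiring any clone. A knockdown can match empty vector in the spreadsheet yet fail most transits on a pad, possibly because crawling helps expel embryos.
2. Promote clones with raised occupancy or fragments. Among the rest, film their paralogs and pathway partners first, as the likeliest misses. Mark unfilmed clones unresolved.
3. Hold young adults on 5% agarose with 0.05 µm polystyrene beads. Confirm that controls nearly always complete transit, since poor mounting can cause failures.
4. Capture one of the first three ovulations at one frame per second, stopping at exit or 30 minutes.
5. Take at least five movies, and ten or more after any abnormality. Five will miss a 30% failure rate about one time in six.
6. Log timings and every unfinished transit, because successes alone can conceal defects. Test failures against controls with Fisher's exact test.
7. Retire a clone only when both assays are normal, noting that knockdown may be partial.
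8. Report both results, labeling movie-only hits defective under immobilization. We do not know how common these are, and the crawling explanation is untested.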